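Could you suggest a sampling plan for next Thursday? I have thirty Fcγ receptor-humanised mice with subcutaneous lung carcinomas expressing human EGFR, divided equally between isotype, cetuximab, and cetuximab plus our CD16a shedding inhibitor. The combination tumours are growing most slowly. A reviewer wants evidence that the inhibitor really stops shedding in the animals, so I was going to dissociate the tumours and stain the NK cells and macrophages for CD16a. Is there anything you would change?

Make blood NK cells your primary readout. Tumour NK cells and macrophages can show less CD16a under an effective combination, probably because synthesis and internalisation also change there, so your plan could suggest failure falsely.

Stain fresh blood cold with a non-competing CD16 clone, gate NK cells without using CD16, and calculate the percentage that are CD16a⁺ per mouse. This pattern has limited supporting evidence, so first verify that cetuximab lowers that percentage relative to isotype. Then test whether adding the inhibitor prevents the drop. That rescue answers your reviewer.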